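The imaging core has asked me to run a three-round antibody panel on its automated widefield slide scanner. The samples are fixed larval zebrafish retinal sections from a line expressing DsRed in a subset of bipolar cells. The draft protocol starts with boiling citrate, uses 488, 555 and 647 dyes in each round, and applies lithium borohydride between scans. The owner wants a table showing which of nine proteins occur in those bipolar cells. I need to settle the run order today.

Each scan records the newly applied dyes plus anything still fluorescent in the tissue. DsRed can be part of that remainder. Like YFP, it can withstand both borohydride and the boiling that quenches GFP. The scanner's 555 filter will pass it, so three proteins could be scored positive in exactly the cells of interest without any antibody binding there.

1. I will scan unstained sections before and after the full treatment at the planned exposures, alongside a treated non-transgenic sibling. The evidence covers few lines and labs disagree, so this line needs its own test.
2. Unless DsRed reaches sibling background, I will give it the 555 channel in every round and use it to find the cells. This is the essential change. Nine targets in 488 and 647 will take five rounds.
3. I will test inactivation for each dye, using 1–2 mg/ml lithium borohydride for 30 minutes under white light. CoraLite dyes should bleach, whereas Alexa Fluor 488 and 647 may only dim, so I will rescan for carryover before each new stain. If the red channel does prove free, Alexa Fluor 555 will need 20–30 minutes in citrate at 60°C, because it resists borohydride.
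4. I will schedule faint targets first and stubborn labels last. Where primaries share a host, secondaries go in round one only, with direct conjugates afterwards. DAPI persists, so I can align the scans on it.
5. I will carry a no-primary slide from the DsRed line through the whole run.

A protein enters the table as present in these cells only if it appears outside the DsRed channel and is absent from that control. Only complete quenching in my first test would let me return to three rounds.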